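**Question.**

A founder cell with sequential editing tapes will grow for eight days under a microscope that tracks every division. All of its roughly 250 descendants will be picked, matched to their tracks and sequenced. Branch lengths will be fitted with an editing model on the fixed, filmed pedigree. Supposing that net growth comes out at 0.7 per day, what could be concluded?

**Model answer.** Part of the model is held fixed, and if that part is wrong, the free estimates will shift to accommodate it. Thus an uptake curve forced through zero misreads a plastic's initial burst of pollutant absorption as a higher rate constant. Similarly, re-dating a fixed UPGMA topology can more than double growth, probably because misgrouped cells push divisions toward the origin. Such trees should be inferred jointly with their times, or simply rescaled.

The distortion needs a mistaken topology, however. This one is observed independently of the edits, so there are no clustering errors to absorb, and re-dating is appropriate. Report 0.7 per day with its interval, and conclude that the clone doubles about daily. The implied population, exp(0.7 × 8) or about 270 cells, agrees with the number collected.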